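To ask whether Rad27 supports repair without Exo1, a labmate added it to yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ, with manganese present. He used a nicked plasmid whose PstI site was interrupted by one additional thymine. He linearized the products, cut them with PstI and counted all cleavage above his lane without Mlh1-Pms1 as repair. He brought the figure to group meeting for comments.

His figure may overstate repair. At unrepaired sites, PstI nicks the insertion-free strand, and a nearby Mlh1-Pms1 nick opposite completes the break. His blank cannot reveal this.

He should repeat each condition with only polymerase withheld, keeping Msh2-Msh6 and everything else needed for nicking. Subtracting that percent cleavage from the complete reaction's value estimates true synthesis-dependent repair, and both numbers belong in the figure.

He should not subtract a lane without Msh2-Msh6, where increased displacement by polymerase δ can inflate background. Mispair dependence is better tested with binding-defective Msh2-Msh6(F337A), which still suppresses displacement.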